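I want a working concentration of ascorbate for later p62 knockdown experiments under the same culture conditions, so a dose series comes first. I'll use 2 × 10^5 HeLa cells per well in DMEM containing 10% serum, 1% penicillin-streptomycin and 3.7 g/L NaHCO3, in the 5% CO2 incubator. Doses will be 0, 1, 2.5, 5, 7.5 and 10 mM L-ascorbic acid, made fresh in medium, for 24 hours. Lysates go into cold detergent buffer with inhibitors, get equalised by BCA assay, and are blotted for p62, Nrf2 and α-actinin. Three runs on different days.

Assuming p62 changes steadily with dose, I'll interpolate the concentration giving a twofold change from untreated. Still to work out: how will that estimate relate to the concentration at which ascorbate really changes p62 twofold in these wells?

The dose is added as free acid, so could the top of the series be shifting pH enough to distort the curve? The medium contains 44 mM bicarbonate, which under 5% CO2 sits slightly alkaline, at roughly pH 7.6 to 7.7. Adding 10 mM acid leaves about 34 mM, a fall of only around 0.1 unit once the CO2 has equilibrated. That is small, and the knockdown wells will experience the same shift at the same dose.

The same reasoning covers ascorbate oxidising in the medium and generating peroxide. This may be part of how p62 changes, but I am calibrating the response against the concentration added, so that chemistry is already built into the curve. It will carry over with the same medium, volume, cell number and fresh preparation.

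For each run, I'll normalise unsaturated p62 bands to α-actinin, express them relative to untreated, and interpolate between the two doses that bracket a twofold change. If the response is steady and crosses twofold within the series, curvature can move the crossing only within that interval, which is at most 2.5 mM wide. The three separate estimates will show the day-to-day scatter.

The interpolated value should therefore be close to the added concentration that really changes p62 twofold in these wells, within blot variability and dose spacing, and I can use it as the working concentration.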